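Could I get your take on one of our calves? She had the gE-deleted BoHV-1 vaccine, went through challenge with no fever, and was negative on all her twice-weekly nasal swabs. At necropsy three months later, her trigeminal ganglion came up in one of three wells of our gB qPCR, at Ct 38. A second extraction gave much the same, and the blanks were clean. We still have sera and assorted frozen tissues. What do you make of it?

She most likely has a low-level latent infection, probably with challenge virus. Vaccination can prevent disease without preventing latency, and twice-weekly swabs can miss brief shedding. One well in three at Ct 38, repeated across extractions, fits a few copies near the detection limit.

However, gB PCR also detects the vaccine, which can itself become latent, particularly after intranasal dosing. The other possibility is carryover at necropsy, which extraction blanks wouldn't reveal, so check whether she followed a heavily infected animal with shared instruments.

I'd start with a gE antibody ELISA on her pre-challenge, three to six week post-challenge and terminal sera, since the vaccine lacks gE and immune responses can outlast detectable virus. Seroconversion would be strong evidence of wild-type infection, although well-protected animals can stay negative. A fourfold rise in neutralising titre after challenge would also support it, but flat titres don't exclude controlled infection.

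Next, extract several pieces of ganglion, from both sides if available, using fresh blades, and include tonsil and retropharyngeal node. Run eight to ten wells each for gB and gE, with a spiked inhibition control and known negative tissue. A confirmed gE product identifies wild-type virus, but a negative means little at this copy number. An assay spanning the deletion would positively identify vaccine.

If either gE test is positive, report probable controlled challenge infection. If nothing resolves it, report her as clinically protected, with no detected shedding and trace ganglionic BoHV-1 DNA of undetermined origin. Either way, list her separately from both overtly infected and wholly negative calves.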